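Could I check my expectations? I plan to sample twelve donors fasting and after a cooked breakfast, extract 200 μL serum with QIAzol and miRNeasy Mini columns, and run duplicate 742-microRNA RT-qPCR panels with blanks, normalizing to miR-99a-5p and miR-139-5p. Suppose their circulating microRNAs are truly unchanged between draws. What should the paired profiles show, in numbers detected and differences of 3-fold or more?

Let's draw the two tubes and ask what breakfast adds to the second. Mainly it adds triglyceride in chylomicrons, which might plausibly disturb extraction. Even at a generous 3 to 5 g/L, though, we have only about 0.6 to 1 mg of fat in 200 μL. That meets roughly a millilitre of QIAzol and then chloroform, chemistry routinely used on tens of milligrams of fatty tissue. The lipid goes into the organic phase, the RNA stays aqueous, and the column washes clean it further.

How large would a remaining effect have to be? A uniform loss in recovery would also affect miR-99a-5p and miR-139-5p, so it would largely cancel, costing us only some borderline detections. To create a 3-fold difference, fat would have to shift particular microRNAs by about 1.6 cycles relative to those references. With so little lipid, and with their protein and lipoprotein carriers denatured, that is unlikely.

Now we mark the faint end of the panel, where a well may receive only a few templates. If duplicate-averaged measurements of well-detected targets give paired differences with a rough standard deviation of 0.4 to 0.5 cycles, crossing 1.6 cycles will be rare. Near the detection limit, scatter can reach a cycle or more, so we will see occasional large ratios and dropouts. These should have no preference for the fed or fasting sample.

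So we should expect closely matching profiles, with similar numbers detected at both draws, roughly one to a few hundred depending on the Ct cut-off. Well-detected microRNAs should show few or no differences of 3-fold or more. Individual pairs may show some among the weakest assays, but these should go in both directions and fail to recur consistently across the twelve donors. The breakfast should produce no systematic change in either detection or normalized levels.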